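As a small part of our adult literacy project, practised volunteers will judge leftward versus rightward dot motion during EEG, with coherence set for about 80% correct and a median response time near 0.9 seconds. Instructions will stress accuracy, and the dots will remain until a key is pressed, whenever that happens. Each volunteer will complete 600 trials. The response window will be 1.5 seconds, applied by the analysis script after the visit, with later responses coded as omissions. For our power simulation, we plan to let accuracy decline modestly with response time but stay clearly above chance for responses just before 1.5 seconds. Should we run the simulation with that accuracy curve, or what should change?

A trial begins with a practised volunteer watching the dots, having been asked to get the direction right. Evidence accumulates until they are ready to answer. At a fixed coherence, slower decisions tend to come from trials where attention or the effective motion signal was weaker, and people may also settle for less evidence as time passes. Both effects favour a gradual fall in accuracy with response time.

As the trial approaches 1.5 seconds, accuracy could collapse if the volunteer rushed to beat a deadline, an effect some labs find and others do not. In your design, though, nothing happens at that moment. The dots stay on, the key still works, and the cutoff exists only in a script run after they have left. Even over 600 trials, they have no way to learn it. Nor are slow answers based on a fading memory, since the motion remains visible.

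Lapses and fatigue could add some guesses among the slow responses. However, 1.5 seconds is only about 1.7 times your median, well within the ordinary spread of decision times. With 80% correct overall, there is little reason to expect guesses to dominate there.

Finally, the script relabels later responses as omissions. This removes the slowest and probably least accurate trials, but it cannot alter a choice made at 1.4 seconds. It reduces the number of analysed responses and slightly raises their average accuracy, both of which follow directly from applying your stated window to the simulated trials. The curve below the cutoff keeps its shape.

Run the simulation with the accuracy curve you planned, declining modestly and staying clearly above chance just before 1.5 seconds. I am confident in that shape for this design, although the exact slope remains an assumption.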